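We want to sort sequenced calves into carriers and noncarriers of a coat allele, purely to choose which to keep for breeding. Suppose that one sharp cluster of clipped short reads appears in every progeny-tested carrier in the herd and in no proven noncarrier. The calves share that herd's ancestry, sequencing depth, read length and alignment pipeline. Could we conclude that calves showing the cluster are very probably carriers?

You would be relying on reads that only partly fit the reference, and their position can mislead. When an animal has sequence that the reference lacks, its reads may stack up on a similar repeat at an intact site. Anyone drawing a breakpoint there would put the variant in the wrong place.

That may well happen in your herd, but it does harm only when the conclusion uses the location. Yours uses just the identity of the animal supplying the reads. A misplaced read still belongs to the same calf, and with identical processing it should land where it does in the tested adults.

So yes, with the confidence that your tested animals support, as for any linked marker. Score the calves for the cluster and make your breeding list.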